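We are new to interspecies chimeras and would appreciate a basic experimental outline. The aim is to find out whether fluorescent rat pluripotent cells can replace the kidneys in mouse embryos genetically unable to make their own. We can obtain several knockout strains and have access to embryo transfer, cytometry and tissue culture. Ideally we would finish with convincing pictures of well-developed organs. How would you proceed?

Build the experiment around an E13.5 harvest. Waiting for handsome organs risks losing them all, because rescue needs around 30–40% rat contribution in the tail, and embryos at that level seem to die by about E14.5.

1. Choose Osr1-null hosts, which leave both nephron progenitor and ureteric bud lineages vacant.
2. Eleven days after transfer into E2.5 females, score every embryo for viability, host genotype and kidney number.
3. Run dissociated tails through the cytometer, checking in non-nulls that tail labelling follows kidney labelling.
4. Graph kidney number against tail percentage by genotype. The quoted threshold is tentative, so bracket yours between the lowest rescued and highest unrescued null.
5. Give the rescued share of live null chimeras above and below it. A negative result without highly chimeric nulls is inconclusive.
6. For your pictures, culture kidneys on filters for five to seven days in DMEM with 10% serum, then stain for WT1, PAX2 and LTL.
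7. Verify donor origin by species-specific RT-qPCR, and make no claim about function.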